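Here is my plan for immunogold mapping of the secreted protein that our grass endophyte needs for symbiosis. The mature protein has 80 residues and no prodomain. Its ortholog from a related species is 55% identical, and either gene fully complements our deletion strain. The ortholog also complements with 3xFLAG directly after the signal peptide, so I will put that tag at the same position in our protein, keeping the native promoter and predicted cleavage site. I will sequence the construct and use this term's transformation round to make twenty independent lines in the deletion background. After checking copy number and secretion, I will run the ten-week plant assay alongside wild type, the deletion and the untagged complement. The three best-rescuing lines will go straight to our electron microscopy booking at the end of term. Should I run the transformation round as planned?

Your checks cover most of what varies from one transformant to the next. Sequencing catches cloning errors, the native promoter and copy number check limit overexpression, and twenty lines are ample to get past bad integration sites. But all twenty will make the same fusion protein, so if the tag disables it, they will fail together.

How much assurance does the tagged ortholog give? Both untagged genes complement, so the proteins very probably share a fold and a function, and that makes the amino terminus a sensible first choice. Still, 55% identity means that about 36 of the 80 residues differ. You are adding 22 residues, many of them acidic, to a very small protein. Whether that is tolerated depends on the slack at its terminus and the charge on the nearby surface, and those features can diverge while function is conserved. Keeping the predicted cleavage site helps with export, but says little about activity afterwards.

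If your protein is the less tolerant one, the lines could pass the secretion check and look perfectly good until the plant assay ends ten weeks later. You would then have no rescuing line, no transformation round left and a microscope booking due. Partial rescue could be more misleading, because choosing the best three might favour lines that overproduce an impaired protein, whose distribution you would then map as normal.

I think your fusion is more likely to work than not, but I wouldn't stake the term on it when the second ten lines of one construct add so little. A carboxy-terminal tag is another gamble, whereas the tagged ortholog is already known to do the job in your fungus. Its location would be less direct evidence about your own protein, but still informative.

I would therefore split the round, making about ten lines with your tagged protein and ten with the tagged ortholog, and take both through the plant assay. Use the booking for your protein if it rescues fully, and otherwise for the ortholog, reported as such.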